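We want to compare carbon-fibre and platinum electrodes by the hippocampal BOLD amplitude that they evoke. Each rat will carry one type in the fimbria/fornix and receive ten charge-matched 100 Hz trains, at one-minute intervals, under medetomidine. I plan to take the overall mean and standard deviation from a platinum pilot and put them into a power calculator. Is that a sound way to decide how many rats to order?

A single standard deviation describes scatter around a single typical response. Where the same procedure yields two kinds of response, that figure also contains the gap between them. A small pilot can catch mostly one kind and understate the spread, while a mixed pilot conceals how much of it is explainable.

Your protocol has two kinds. In about half of rats, the first hippocampal response stays high long after the train, probably because of afterdischarges, and late responses are larger too. If the states differ by D, and the prolonged fractions in your groups are p1 and p2, the electrode comparison shifts by (p1 − p2) × D. At eleven rats per group, chance typically contributes about 0.2 × D either way, which could reverse the ranking of similar electrodes.

Size the experiment for a comparison within a class. Sort the pilot sessions by first-response recovery time before averaging anything. Reduce each rat to its mean over trains five to ten, then estimate D and the within-class standard deviation. Give the latter to the calculator and roughly double its answer, so a requirement of eight becomes about sixteen per electrode type. Classify the main sessions the same way, blind to material, and compare their late trains class by class. Report the counts and overall comparison too, because a material that provokes more prolonged responses would be a finding in itself.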